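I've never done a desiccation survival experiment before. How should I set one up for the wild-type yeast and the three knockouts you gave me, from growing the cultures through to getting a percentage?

Dry a known amount of each culture, rehydrate it, and compare its colony count with an undried sample. Grow three independent cultures per strain in YPD at 30 °C for three days. Keep their ages matched, because stationary cells tolerate drying well while log-phase cells almost all die.

Wash the cells twice in sterile water and adjust to an OD600 of 1. Put two 1 ml aliquots per culture into microfuge tubes. Dilute one tenfold in series straight away and spread 100 µl of the 1:1,000 and 1:10,000 dilutions on duplicate YPD plates. Pellet the other, remove all the liquid, and leave it open over fresh silica gel in a sealed box at room temperature for 48 hours. Dry all strains together, since humidity affects survival.

Rehydrate in 1 ml of room-temperature PBS for 30 minutes, vortex thoroughly, and plate from undiluted to 1:10,000. Count plates with 30 to 300 colonies after two to three days at 30 °C, checking again on day four for stragglers.

CFU per ml is colonies times dilution factor, divided by 0.1 ml. Percentage survival is 100 times dried CFU divided by that culture's undried CFU.

Run a pilot with 5 µl spots of each dilution to find the countable range and save plates. If all four strains survive similarly, extend drying to a week or more.

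If a knockout lacks trehalose (such as tps1Δ) or is osmotically fragile, water or PBS alone might kill some cells, and the undried control may not cancel that loss. In the pilot, compare dried and undried counts after 30 minutes in water, PBS, 1 M sorbitol and YPD, then handle all strains in one that preserves counts.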